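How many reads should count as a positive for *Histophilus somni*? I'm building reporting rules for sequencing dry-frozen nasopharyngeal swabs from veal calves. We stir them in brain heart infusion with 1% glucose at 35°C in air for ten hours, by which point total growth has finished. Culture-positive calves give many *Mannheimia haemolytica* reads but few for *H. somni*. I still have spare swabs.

*H. somni* can keep increasing after total growth stops, peaking near 14 hours against about 8 for *Mannheimia*. Don't assume it needs CO₂ or supplements here. You may simply be harvesting early and losing severalfold in reads.

That timing is preliminary, so test your spares. Sample known positives and negatives at zero, then every two hours between 8 and at least 16. Plot species-specific qPCR by culture status and harvest where the positives' targets are jointly highest. Only then choose a read cutoff for each species, and validate it on separate swabs.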